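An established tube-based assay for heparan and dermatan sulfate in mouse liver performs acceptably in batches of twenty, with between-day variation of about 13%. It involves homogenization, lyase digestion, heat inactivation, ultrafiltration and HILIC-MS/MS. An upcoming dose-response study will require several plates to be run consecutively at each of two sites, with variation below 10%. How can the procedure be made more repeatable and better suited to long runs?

I'd move to 96-well plates and add isotope-labeled disaccharide standards before cleanup, since recovery and MS drift probably drive the variation.

- Bead-homogenize at a fixed tissue-to-buffer ratio, and confirm that doubling the enzyme doesn't increase yield.
- If you run calcium-containing digests on an amide column, add excess EDTA after digestion (2.5 mM final for about 0.1 mM calcium). Free calcium may degrade separation, so track isomer resolution.
- Replace heating and ultrafiltration with three to four volumes of cold acetonitrile, then centrifuge. If highly sulfated disaccharides recover poorly, use prewashed 10 kDa regenerated cellulose filter plates, since polyethersulfone and polypropylene filters can leach polymers.
- Use a guard column, divert early salts and re-equilibrate for at least ten column volumes.
- Randomize doses across plates, each with calibrators and three levels of homogenate QC, and inject pooled digest every ten samples.

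Share enzyme lots, calibrators and QCs between sites. First, compare twenty livers against the tube method and run three full-length trials per site to confirm precision and autosampler stability.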